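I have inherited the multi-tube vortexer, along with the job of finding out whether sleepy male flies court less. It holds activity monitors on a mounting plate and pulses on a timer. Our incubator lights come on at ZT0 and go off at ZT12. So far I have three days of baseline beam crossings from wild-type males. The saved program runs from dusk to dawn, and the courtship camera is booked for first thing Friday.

A quick Friday run could have me reporting that sleep loss does nothing to courtship, when a single ZT12-ZT0 night generally leaves it near normal. The same twelve hours moved to ZT16-ZT4 lowers it, and sixteen hours lowers it drastically. The schedule is my biggest decision.

I will therefore make ZT12-ZT4 my main treatment, with pulses adding up to 15 seconds per minute. To map the response, I will also run ZT8-ZT0, ZT12-ZT0 and ZT16-ZT4. Each end time gets undisturbed males, housed away from the vibration. Moving the window moves the test too, so I cannot say which of those explains a difference.

Then I need to know whether vortexing simply batters them. Window length times the fraction spent shaking gives 16 × 15/60, or four hours of motion. I can fit those four hours into ZT20-ZT4 at 30 seconds per minute, keeping the speed unchanged. If these males court much better than the main group, prolonged sleep loss is implicated. Vortexing controls the day before would be less convincing, since they would have a night to recover.

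For every group, I will wait about 30 minutes after the motor stops and film for 10 minutes, starting with 24 males per condition.

Parallel males will stay in the monitors. I will calculate their lost sleep, then compare recovery sleep with the same clock hours before deprivation. Loss alone does not establish high sleep need, so I want to see rebound after the long window and little after the compressed one. I will track walking as well. Some slowing is expected, but the males should still move.

The evidence for these schedules is narrow, covering one strain in small chambers with decapitated virgin females, so I will pilot our setup first. My conclusion will name the exact window and apply only to males.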